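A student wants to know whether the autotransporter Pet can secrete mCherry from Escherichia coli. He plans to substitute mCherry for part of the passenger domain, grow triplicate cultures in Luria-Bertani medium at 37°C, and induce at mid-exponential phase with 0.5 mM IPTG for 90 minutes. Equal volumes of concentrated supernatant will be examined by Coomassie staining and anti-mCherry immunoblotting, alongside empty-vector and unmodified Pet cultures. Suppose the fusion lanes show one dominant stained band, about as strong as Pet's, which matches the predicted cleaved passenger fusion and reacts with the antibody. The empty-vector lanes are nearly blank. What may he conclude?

My first question is whether the empty vector is a fair comparison. Those cells aren't making a burdensome envelope protein, so their blank supernatant can't exclude lysis caused by the fusion. But the fusion lane provides its own check. Enough lysis to release a strong Coomassie band would also release many other cellular proteins, and substantial periplasmic leakage would add bands too. I see one dominant species instead. Its size also matches the cleaved passenger, and Pet cleavage occurs within the folded barrel after translocation, which supports the normal export route.

Next I wonder whether equal volumes make the two yields comparable. Culture density and dye binding could differ, perhaps shifting the comparison by roughly twofold. That limits a precise efficiency claim, but it couldn't create an antibody-reactive band of the right size.

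I think he may conclude that Pet secretes the mCherry-containing passenger into the medium, in amounts broadly similar to unmodified Pet under these conditions. The gel doesn't show what fraction was exported or whether the mCherry is folded. If he wants to call it functional, he should measure fluorescence in the undenatured supernatant.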